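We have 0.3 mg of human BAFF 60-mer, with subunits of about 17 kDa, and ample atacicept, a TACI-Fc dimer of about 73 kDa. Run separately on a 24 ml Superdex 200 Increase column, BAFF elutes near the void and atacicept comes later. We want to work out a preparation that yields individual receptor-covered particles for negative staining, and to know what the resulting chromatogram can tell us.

Most people would first mix on ice, centrifuge cold and inject the supernatant. However, a chromatogram reports only what survives the spin:

BAFF available to load = BAFF added − BAFF pelleted.

With this pair on ice, the last term can approach the whole input, leaving a trace of free receptor alone. Since a two-armed receptor could bridge cages, permanent crosslinking seems the natural explanation. Yet the solid dissolves into coated particles at room temperature. The preparation follows from that reversibility.

1. Binding sites scale with subunits, so supply 2.5 receptor dimers per subunit. The receptor mass is 0.3 mg × 2.5 × (73/17), or about 3.2 mg. Combine the proteins in about 100 µl of 20 mM HEPES pH 8.2, 130 mM NaCl.
2. Everything depends on the solid redissolving, so chill and rewarm a small portion. Persistent turbidity is the cue for dilution, extra receptor or a monovalent partner.
3. If it clears, cold can separate the complex from surplus receptor. Leave the mixture on ice for one hour and spin briefly at 4°C.
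4. The product is now in the pellet, so retain it. Assay the supernatant for BAFF, since dilute mixtures may leave more behind.
5. Take up the pellet in the same buffer at room temperature. Cooling would precipitate it again, so any clarifying spin, the column, the running buffer and the collector must be equally warm.
6. Elute at 0.6 ml/min and collect the peak preceding free atacicept. Keep it off ice, dilute to about 20 µg/ml and apply 2% uranyl formate.
7. Bare cages, coated cages and aggregates all run near the void, so position cannot identify the product. Look for both proteins by SDS-PAGE and for single particles about 340 Å wide, compared with about 220 Å for BAFF alone.

The mechanism and yield remain unknown, and the imaging evidence is limited. Repeat the small reversibility test whenever the buffer or ratio changes.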